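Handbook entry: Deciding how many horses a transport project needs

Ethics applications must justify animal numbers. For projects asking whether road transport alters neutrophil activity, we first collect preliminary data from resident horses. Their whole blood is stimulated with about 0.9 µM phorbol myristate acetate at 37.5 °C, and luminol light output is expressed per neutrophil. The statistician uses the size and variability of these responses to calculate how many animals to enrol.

1. Collect preliminary readings every 5 minutes over at least 90 minutes. Expect the equine maximum near 50–60 minutes, long after the 10–15 minutes familiar from pigs or deer.
2. Verify that each trace falls again, and prolong recording otherwise, as the timing in healthy horses is not firmly established.
3. Replace any half-hour runs using fresh blood. They miss the maximum and mix variation in speed with variation in strength, so they would size the project for the wrong quantity.
4. Calculate animal numbers from complete traces, and keep that duration in the project so the estimates apply.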